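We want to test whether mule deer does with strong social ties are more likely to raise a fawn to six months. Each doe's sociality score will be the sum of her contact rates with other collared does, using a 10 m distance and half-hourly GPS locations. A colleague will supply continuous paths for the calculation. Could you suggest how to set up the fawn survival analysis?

Check the predictor before fitting any survival model. Interpolated paths increase direct contact for many mule deer pairs but reduce or eliminate it for others, so they could reorder your does from most to least social.

Ask your colleague for the original fixes along with one-minute predictions from a continuous-time correlated random walk. Score half-hours as contact or no contact, accepting any close minute. Before summing by doe, compare raw and predicted rates within each pair, noting gains, complete losses, increases and decreases. Summing first would let them cancel.

Where strong ties weaken, redo several with shared fixes, timestamps, threshold, time tolerance and daily denominator, and see whether the raw contacts reappear in their predicted windows. Should nearly all reappear, build your scores from the harmonized interpolated rates.

Otherwise, calculate two scores per doe, one from each set of rates. Fit the same survival model to each, and present both sets of rates with both estimates of the sociality effect.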